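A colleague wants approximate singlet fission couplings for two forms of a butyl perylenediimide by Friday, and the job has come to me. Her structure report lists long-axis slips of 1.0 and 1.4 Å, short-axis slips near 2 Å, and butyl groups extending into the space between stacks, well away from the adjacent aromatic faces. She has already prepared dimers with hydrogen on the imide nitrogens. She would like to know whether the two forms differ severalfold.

What decides the model is where the chains sit, and in both forms they are clear of the partner's core. Short caps mislead when they delete chain atoms lying over the neighbouring π system, typically at around 3 Å of long-axis slip with very little short-axis slip. These structures have no such contact to lose, so I will use her hydrogen-capped dimers at the crystal geometry.

I will generate the ground, excited singlet, triplet, cation and anion monomer states with CASSCF(8,8). Then I will mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since that supplies most of the coupling. From the Hamiltonian elements H and overlap S of those initial and final states, I get V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). I will evaluate it for the bright and dark excitons.

That is adequate for spotting a severalfold difference between sizeable couplings. I will send her the values as approximate and treat a gap of only several meV as a tie.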